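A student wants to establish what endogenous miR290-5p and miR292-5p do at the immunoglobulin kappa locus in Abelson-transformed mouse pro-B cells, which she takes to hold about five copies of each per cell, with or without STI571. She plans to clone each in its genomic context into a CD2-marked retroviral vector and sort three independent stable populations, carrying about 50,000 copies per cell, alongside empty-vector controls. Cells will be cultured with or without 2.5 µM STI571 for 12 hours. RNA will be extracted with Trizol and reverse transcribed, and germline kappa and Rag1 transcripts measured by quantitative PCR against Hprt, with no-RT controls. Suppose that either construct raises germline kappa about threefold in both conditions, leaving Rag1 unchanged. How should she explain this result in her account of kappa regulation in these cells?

Let's put the two abundances side by side: five copies per cell naturally and 50,000 after transduction. That is a ten-thousandfold increase, and we need to ask whether the result can be carried back across it.

A microRNA represses by occupying target transcripts in complex with Argonaute. Five molecules face hundreds or thousands of potential sites, so even with recycling they can barely affect any one target. Appreciable repression generally takes roughly hundreds of copies or more. At 50,000, we have something like a dominant cellular microRNA, able to repress targets that the endogenous molecules leave essentially untouched. It may also displace other microRNAs from Argonaute. Either could readily produce a threefold change in germline kappa. For the native molecules to matter, we would need the count to be badly wrong or the copies to be concentrated in a rare subpopulation, and we have evidence for neither.

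Do the controls rescue the interpretation? Independent populations and empty vector show that the effect follows the insert. Unchanged Rag1 argues against a general differentiation response or a shift in Hprt, but says nothing about physiological dose. The two microRNAs share a seed, so we would expect them to agree even on unnatural targets. And since STI571 leaves their abundance at about five copies, we have no basis for saying that they mediate its induction of kappa.

She should write that roughly ten-thousandfold overexpression of either microRNA is sufficient to raise germline kappa transcripts about threefold, with or without STI571, probably indirectly. She should not include them as endogenous kappa regulators, since at five copies they most likely do little or nothing. To test that role, she needs to delete or inhibit both together and measure kappa under both conditions, where we would expect little change.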